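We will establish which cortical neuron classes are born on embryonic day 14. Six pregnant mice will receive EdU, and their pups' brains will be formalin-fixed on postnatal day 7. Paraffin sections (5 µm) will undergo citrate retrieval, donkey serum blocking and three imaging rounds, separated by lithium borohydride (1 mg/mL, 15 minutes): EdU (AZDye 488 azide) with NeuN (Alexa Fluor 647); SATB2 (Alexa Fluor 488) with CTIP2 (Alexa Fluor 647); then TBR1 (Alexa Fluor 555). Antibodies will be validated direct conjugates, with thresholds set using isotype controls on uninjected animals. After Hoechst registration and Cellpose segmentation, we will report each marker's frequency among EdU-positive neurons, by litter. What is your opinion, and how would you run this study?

EdU incorporated into DNA should survive formalin, paraffin and citrate retrieval, so loss during processing is unlikely. Direct conjugates avoid secondary antibody cross-reactions, and Hoechst should persist well enough for registration.

The clicked dye, however, stays covalently attached to the DNA throughout. Borohydride reduces it to a nonfluorescent form without removing it. That treatment often works adequately for 488 antibody conjugates, but EdU labeling can be extremely bright, and reduced rhodamine dyes can reoxidize. Even a small surviving or recovered fraction would appear in round two as nuclear SATB2, in precisely the cells you are counting. Isotype controls from uninjected animals contain no EdU and cannot reveal this. Because many neurons born around day 14 should express SATB2, an inflated frequency would look believable. NeuN could similarly carry into CTIP2, but Alexa Fluor 647 is readily quenched, and residue across nearly all neurons would be easier to notice.

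EdU also remains in progenitors that keep dividing, passing at roughly half strength per division into neurons born later. Counting every detectable nucleus would therefore mix day 14 births with later, largely SATB2-positive neurons, pushing the result in the same direction.

I would run the study with two changes. First, move the EdU click reaction to the final round, alongside TBR1, taking a 488 image just beforehand so that any residual SATB2 can be subtracted. Second, define the day 14 cohort as heavily labeled nuclei, using roughly half the mean intensity of the brightest nuclei as a starting cutoff, and report weaker cells separately. I cannot say how large the carryover would be, but I am confident that your present controls would miss it and that reordering removes that route to false SATB2 calls.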